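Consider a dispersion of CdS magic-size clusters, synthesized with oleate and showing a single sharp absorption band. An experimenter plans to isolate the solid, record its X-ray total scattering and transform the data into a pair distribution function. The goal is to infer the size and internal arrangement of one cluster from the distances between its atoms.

Neglecting correlations between particles, the measured function is a sum, G(r) = a·G311(r) + b·G322(r) + c·Gdots(r), weighted by each population's share of the scattering during measurement. Recovering one structure requires one term to dominate.

A particle contributes no internal distances beyond its diameter. Sharp cluster correlations thus end by 10–20 Å, while those of ordinary quantum dots continue, making a mixture appear larger and more ordered. Purifying oleate clusters can generate dots, so a clean initial spectrum does not establish that c is zero. It follows that the clusters should be made with a ligand that withstands workup. Prepare the cadmium precursor with phenylacetic acid, stop heating before dots nucleate and wash sparingly.

The isomer weights a and b depend on thermal history, even in powder. Holding at 15 °C can raise a, and 50 °C can raise b. Therefore, dry rapidly, measure soon and regulate temperature throughout, including storage.

Phenylacetate's advantage is only qualitative, and laboratories disagree. Test it by confirming unchanged absorption across washing, drying and scattering, and no sharp correlations beyond the cluster range.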